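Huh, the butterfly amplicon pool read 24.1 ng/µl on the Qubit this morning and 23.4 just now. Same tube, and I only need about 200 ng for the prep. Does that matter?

No, that's a difference of about 3%, which is normal for a Qubit given small variations in pipetting and temperature. Use 8.5 µl, which gives you about 200 ng on either reading, and carry on with the prep.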